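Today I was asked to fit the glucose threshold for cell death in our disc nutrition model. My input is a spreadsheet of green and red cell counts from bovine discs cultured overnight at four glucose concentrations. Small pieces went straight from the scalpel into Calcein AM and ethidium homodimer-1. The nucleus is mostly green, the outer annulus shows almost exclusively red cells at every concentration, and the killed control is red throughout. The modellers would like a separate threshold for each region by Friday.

These counts cannot support an annulus threshold yet. Calcein often fails to label living cells in that dense matrix, probably because it penetrates poorly, whereas ethidium still finds the dead. Healthy outer annulus can therefore score around 3% when the real figure is around 90%, even after dicing. My fit would turn a dye problem into a glucose requirement. The killed control would be red either way. What is missing is fresh tissue from each region, and no correction factor can recover the unseen cells.

I will request repeat cultures, adding a freshly dissected disc and a collagenase pretreatment. Two days beforehand, I will prepare the dead control with two rounds of liquid nitrogen freezing and 37°C thawing, followed by 24 hours in PBS at 56°C.

At harvest, all discs get their bone removed and their nucleus, inner annulus and outer annulus cut separately into 3–5 mm pieces. The crucial change is an hour at 37°C in Collagenase P, at 1 mg/mL in serum-free, high-glucose DMEM. Staining takes another hour at 37°C, in the dark, in 1 mL of serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1.

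After two washes I will mount in PBS and go straight to the confocal, locking the settings against both controls. Three or more fields per piece, clear of blade damage, will give viability as 100 × green/(green + red).

I will fit thresholds only once all fresh regions exceed about 85% and dead tissue sits near zero. Low fresh annulus sends me back to troubleshooting dye access. Since the procedure rests on one laboratory's work, I will also check that digested and undigested killed pieces give similar red counts. Losing dead cells would make low glucose look safer than it is.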